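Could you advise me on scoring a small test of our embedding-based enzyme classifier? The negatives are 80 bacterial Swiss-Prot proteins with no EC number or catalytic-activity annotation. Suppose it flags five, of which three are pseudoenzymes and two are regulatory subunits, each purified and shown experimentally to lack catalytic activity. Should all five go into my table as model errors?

Yes. Doubt arises when a negative label rests only on a missing annotation. Even among well-annotated microbial Swiss-Prot proteins chosen that way, only about 60% have support for a noncatalytic role, and some have current annotations indicating catalysis. With labels like those, you would grade the negatives by their current records and compare predictions across grades before blaming the model.

Each of your five, however, has direct experimental evidence of inactivity, so calling it an enzyme is wrong. Score them in the usual way and enter five false positives in your table.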